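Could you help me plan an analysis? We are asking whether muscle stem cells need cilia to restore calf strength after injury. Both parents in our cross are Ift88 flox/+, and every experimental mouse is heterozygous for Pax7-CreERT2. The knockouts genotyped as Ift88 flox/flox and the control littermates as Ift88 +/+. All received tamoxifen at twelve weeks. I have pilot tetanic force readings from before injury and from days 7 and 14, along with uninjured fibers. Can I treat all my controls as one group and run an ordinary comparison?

Yes, you can. A cross like yours causes trouble when Cre-positive flox/+ offspring are counted as controls. Tamoxifen leaves their stem cells with a single Ift88 copy, which can lower ciliation and regeneration and make the knockout look milder than it is. Your controls are all +/+ at Ift88, so they keep both copies. Their heterozygosity is at the driver locus, and the knockouts share it, just as they share the tamoxifen exposure.

Go ahead with the standard analysis.

1. Express each mouse's force on days 7 and 14 as a percentage of its own reading before injury.
2. Subtract the knockout mean from the control mean on each day, and give a confidence interval. This gap is your effect, and it needs no correction. The knockouts' fall from baseline would not serve, because normal muscle may also still be weak.
3. Size the full experiment from the pilot. About 16(SD/difference)² mice per group gives 80% power at 5% significance. If the difference you want to detect equals the SD, for example, plan on about 16 per group.
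4. Breed about eight times that number of pups, assuming one parent carries a single Cre allele. For groups of 16, that means roughly 128.
5. Confirm that the knockouts lost their cilia. Take about 20 uninjured fibers from each of at least four mice per genotype, and label PAX7 for stem cells, FOP for the ciliary base and detyrosinated tubulin for the shaft. A FOP spot alone does not count as a cilium.
6. Record each cell as having no cilium, one shorter than 1 µm or a longer one. Calculate percentages for each mouse and compare the two groups.

You can then report the force difference as the effect of deleting both Ift88 copies in the stem cells.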